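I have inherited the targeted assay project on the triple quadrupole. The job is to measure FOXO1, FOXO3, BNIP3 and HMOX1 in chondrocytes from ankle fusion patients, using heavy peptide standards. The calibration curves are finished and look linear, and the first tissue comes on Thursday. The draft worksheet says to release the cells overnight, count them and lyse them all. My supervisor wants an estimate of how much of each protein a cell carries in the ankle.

A rushed report would overstate HMOX1, perhaps by two orders of magnitude, and understate the other three, because live chondrocytes adjust these proteins during release. Heavy standards cannot correct a change that precedes lysis. Nor would I trust a fast digest with cycloheximide, since the cells would go on signaling and breaking proteins down.

Nobody needs these cells alive, so I will give the fresh fragments 2 hours in 0.1% paraformaldehyde at 4°C first. After a PBS wash, they get 0.1% pronase for an hour and 0.1% type I collagenase overnight with shaking, both at 37°C. Then I can strain, wash, count and lyse in 5% SDS. Such mild fixation still frees the cells and supports discovery runs of about 7,000 proteins, though I must check recovery of my own peptides before quoting absolute amounts.

I will divide the first few specimens, fixing before digestion in one portion and after it in the other. Early fixation should give much lower HMOX1 and preserve BNIP3. Even then, my figures will only approximate the amounts in the ankle.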